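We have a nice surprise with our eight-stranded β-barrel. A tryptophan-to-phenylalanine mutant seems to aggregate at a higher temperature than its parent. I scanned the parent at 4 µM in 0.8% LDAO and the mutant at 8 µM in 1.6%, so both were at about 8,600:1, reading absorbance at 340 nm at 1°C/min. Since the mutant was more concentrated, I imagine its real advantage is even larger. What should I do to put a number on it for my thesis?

The advantage could actually be smaller, or absent. You also doubled the LDAO, and its protective effect can beat the penalty from doubling protein, even though micelles were already in great excess. The parent itself might show the same rise.

Test that by scanning the parent at 2.5, 4, 8 and 20 µM in 0.5, 0.8, 1.6 and 4% LDAO, respectively. Alongside, scan 5, 15 and 25 µM in a constant 1%. Expect rising midpoints in the former series and falling ones in the latter, although this pattern has little evidence across different barrels and you must measure its size.

Check circular dichroism and oligomer content beforehand, especially at low detergent or low ratios. Use matched blanks and fit sigmoids, assigning no midpoint where a transition is missing. Do not assume linearity above 2% LDAO.

For the thesis number, refold both proteins independently several times and compare them at 5 µM, 1% LDAO and 1°C/min, provided both fold well there. Quote that difference, with its uncertainty, as a shift in apparent aggregation midpoint.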